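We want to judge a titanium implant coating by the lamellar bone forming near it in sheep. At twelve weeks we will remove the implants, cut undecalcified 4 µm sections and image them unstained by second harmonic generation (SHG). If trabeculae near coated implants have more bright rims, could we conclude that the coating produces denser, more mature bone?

You would be grading maturity by a signal that need not rise as a material matures. Where light output depends on molecular order and on the surrounding matrix, an unfinished stage can be the brightest.

That appears to be so in sections like yours, though the evidence is sparse. Deep unmineralized osteoid has far fewer fibrils than adjacent mature bone, yet gives more SHG, perhaps because mineral attenuates the signal. Extra rims could therefore mean more forming surface, or even delayed mineralization, which you would be reporting as better bone.

After SHG, image each of those same sections by backscattered electrons, and overlay the pairs using osteocyte lacunae. Neighbouring sections will not match well enough for a rim of roughly 8 µm. Score bright borders with little or no mineral as provisional deep osteoid, and compare mineralized bone between groups from the backscatter images.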